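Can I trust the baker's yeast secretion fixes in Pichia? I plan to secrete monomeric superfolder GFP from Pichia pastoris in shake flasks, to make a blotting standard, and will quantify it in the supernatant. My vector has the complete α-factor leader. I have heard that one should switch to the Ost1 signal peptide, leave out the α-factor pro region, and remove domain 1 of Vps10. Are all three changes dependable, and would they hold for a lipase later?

Of those changes, switching to Ost1 is the one to count on for this GFP in Pichia. Stay with the complete α-factor leader and you can expect less protein than with Ost1, with or without the pro region.

The other two address what happens in wild-type Saccharomyces cerevisiae. There, adding the pro region behind Ost1 reduces secretion of this GFP. Ost1 already gets it into the ER, which is most of what the pro region does for it in the α-factor leader. Vps10 also routes some to the vacuole, especially from the hybrid. Removing domain 1 improves secretion around 2.5-fold for the direct fusion and around eightfold for the hybrid, with little disturbance to carboxypeptidase Y sorting. In Pichia, hardly any of this GFP builds up in the vacuole, so I would not expect that edit to repay the effort.

For the lipase, each change is only a candidate. Different groups get different answers, and sometimes the hybrid or the complete leader comes first. Very high expression or fermenter conditions could also shift the order. Check each protein this way:

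1. Build Ost1 alone, Ost1 plus the pro region, and the complete leader in the same vector.
2. Choose a few transformants of each with matching copy number, since multiple integrations can distort the comparison.
3. Immunoblot supernatants and cells, noting both amount and product size.
4. Use mass spectrometry if you need a defined N-terminus. If leader residues remain, turn first to direct Ost1, which requires no Kex2 or Ste13 cutting and stands a good chance of giving cleaner ends.
5. Keep the design with the greatest secreted yield of properly processed protein. Try the Vps10 edit only if yield stays low and imaging places the product in vacuoles.

For your GFP standard, take the better of the two Ost1 constructs and leave Vps10 alone.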